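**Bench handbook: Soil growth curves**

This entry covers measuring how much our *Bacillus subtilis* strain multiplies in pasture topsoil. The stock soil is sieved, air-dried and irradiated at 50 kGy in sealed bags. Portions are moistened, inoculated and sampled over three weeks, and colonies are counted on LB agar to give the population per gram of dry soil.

1. Incubate and repeatedly plate rewetted soil from every batch, because even 50 kGy can leave survivors. If anything grows, autoclave all portions and retest.
2. Plate matched, uninoculated vessels at every sampling, including the last, because initially undetectable survivors can multiply. Note the detection limit.
3. Keep plates at least a week, since survivors may grow slowly.
4. Verify each colony type by strain-specific PCR and multiply totals by the confirmed fraction, because LB also supports other bacteria. Without controls or identification, rising counts do not establish that our strain grew.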